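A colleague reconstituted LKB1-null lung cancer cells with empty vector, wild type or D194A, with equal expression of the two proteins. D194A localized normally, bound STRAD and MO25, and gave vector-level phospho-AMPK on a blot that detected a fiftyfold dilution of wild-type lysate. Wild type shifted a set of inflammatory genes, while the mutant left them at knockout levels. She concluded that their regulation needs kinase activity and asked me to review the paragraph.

The usual approach reads a catalytic mutant as having no activity, which goes wrong when the mutant leaks. LKB1 K78I is such a case. It reportedly holds on to about 10% activity and can restore near-wild-type expression and anti-PD-1 sensitivity even while failing to slow tumors. Rescue by that allele points to a small activity requirement and is easily mistaken for scaffolding.

She used D194A, however, and its substrate phosphorylation sits at background in an assay that would have revealed a leak of that size. The concern does not apply, and the ordinary reading stands. Normal localization and partner binding also make it unlikely that the mutant failed through structural damage.

She should go ahead with the standard summary. For each gene that wild type clearly changes, she can take log expression and report (D194A − vector)/(wild type − vector). Values near zero, shown beside her blot, support the statement that regulation of these genes requires LKB1 kinase activity. That claim needs no further allele, and I would approve the paragraph.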